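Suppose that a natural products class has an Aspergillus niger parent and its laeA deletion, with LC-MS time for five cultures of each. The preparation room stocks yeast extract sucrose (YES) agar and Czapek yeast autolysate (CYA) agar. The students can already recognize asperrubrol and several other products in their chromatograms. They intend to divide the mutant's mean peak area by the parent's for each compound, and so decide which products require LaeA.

As a simple model, write the parent's area on a given medium as L + B, where L is production that needs LaeA and B is production that proceeds without it. The deletion retains only B, so the measured ratio is R = B / (L + B).

Choosing the most productive medium favors a large L + B. Detecting dependence, however, requires a measurable total with B small relative to L. If B dominates, R approaches one. If the total is zero, R is undefined and the compound is untested.

For asperrubrol, atromentin and JBIR86, B is substantial on YES and near zero on CYA. Since CYA supports almost as many compounds, it follows that the class should use CYA.

They should grow both strains for seven days at 25 °C in darkness, extract equal numbers of plugs and report R as specific to CYA, listing gains separately. Complementation and a repeat at controlled pH then test the cause of each change.

What supplies B on YES is unknown, and the evidence covers one lineage. Measuring R on both agars would check it in theirs.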